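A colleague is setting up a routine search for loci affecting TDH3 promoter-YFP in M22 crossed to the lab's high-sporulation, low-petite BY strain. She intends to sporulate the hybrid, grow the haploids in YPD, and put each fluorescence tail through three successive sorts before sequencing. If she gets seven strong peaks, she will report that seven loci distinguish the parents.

Seven peaks would not establish seven loci, since each reflects a linked block's overall effect. In this cross, three meioses resolve considerably more loci than one, and her second and third sorts won't erase that shortfall. She should add two unselected rounds of mating and sporulation. Because labs disagree on the gain, she should sort and sequence her original population in parallel, expecting clearly fewer peaks there at the same false discovery rate. On seeing that, she should keep the added rounds and report the three-meiosis peaks as mapped regions.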